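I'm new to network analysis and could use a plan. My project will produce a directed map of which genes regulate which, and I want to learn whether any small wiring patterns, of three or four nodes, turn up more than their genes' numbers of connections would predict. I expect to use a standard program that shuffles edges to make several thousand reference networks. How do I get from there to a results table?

Networks made by successive edge switches are correlated, so thousands of them hold less information than thousands of independent draws. That is the likely reason separate runs of 10,000 can give visibly different histograms for one subgraph, with z-score p-values many orders of magnitude apart. The behavior is established in the E. coli transcription factor network under one switching schedule. For your map, start without assuming that it is present or absent.

1. Look up whether your program tests count or concentration. Concentration is a pattern's count divided by the total of connected subgraphs of the same size. The two give considerably different p-values for some subgraphs in a bacterial metabolic network, so an unlabeled result is ambiguous.

2. Have the program write out the subgraph counts for every reference network, so that you can calculate both.

3. Launch four runs of 10,000 networks, changing only the seed. Preserve the incoming, outgoing and bidirectional degrees of every node.

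4. For each pattern, statistic and run, tally the k networks scoring at least as high as yours, and take p = (k + 1)/10,001. This bottoms out near 0.0001. Don't take smaller values converted from z-scores at face value, even with a bell-shaped histogram, because null counts can be Poisson, binomial or multimodal.

5. Set the runs side by side and compare their histograms, means, standard deviations and verdicts. Agreement shows repeatability, though it does not prove correctness.

6. Where they differ, try more switching between samples first, then repeat the comparison. Mark any pattern that still differs as unresolved.

7. Use the saved counts to see which patterns rise and fall together, and discuss those as related evidence.

Build your table with one row per pattern, giving its observed count, its observed concentration, the lowest and highest p-value for each, and whether the four runs agreed.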